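Biological functions share so much equipment that disabling one often disturbs another, and the intended target takes all the blame.

To make an inactive version of the yeast lipid pump Drs2p, biochemists commonly mutate one aspartate. Most of the yield of the pump and its partner subunit disappears too, possibly because they associate less well. The control now lacks protein as well as activity.

Cell biologists delete the protease gene PEP4 to stop digestion in yeast's vacuole. A depleted protein may then recover without any sign of having gone there, possibly because nutrient signalling has shifted. Neither tool's effects can be forecast from its stated purpose.

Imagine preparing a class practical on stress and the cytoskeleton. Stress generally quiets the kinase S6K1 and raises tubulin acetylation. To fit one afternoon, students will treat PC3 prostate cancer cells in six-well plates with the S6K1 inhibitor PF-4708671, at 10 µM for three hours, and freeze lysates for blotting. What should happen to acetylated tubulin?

Any forecast of a rise treats this tool, too, as a simple off switch. Yet just as the pump mutation alters abundance, and the deletion perhaps signalling, the inhibitor alters something extra: the kinase's own phosphorylation. Students unaware of that would assign the entire result to lost catalysis.

The direction has to come from experience with the drug. Expect acetylation to fall, though the evidence is limited to this cell line. Stress lowers both S6K1 activity and its phosphorylation at Thr389, while PF-4708671 blocks the first and raises the second. Possibly the dephosphorylated protein supports acetylation, in a non-catalytic role that the drug fails to spare.

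Give the class a real stress condition alongside drug and vehicle. Have them blot phospho-Thr389, the downstream marker phospho-S6 and acetylated tubulin, each against its total protein. Both treatments should lower phospho-S6, while moving Thr389 phosphorylation and acetylation in opposite directions.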